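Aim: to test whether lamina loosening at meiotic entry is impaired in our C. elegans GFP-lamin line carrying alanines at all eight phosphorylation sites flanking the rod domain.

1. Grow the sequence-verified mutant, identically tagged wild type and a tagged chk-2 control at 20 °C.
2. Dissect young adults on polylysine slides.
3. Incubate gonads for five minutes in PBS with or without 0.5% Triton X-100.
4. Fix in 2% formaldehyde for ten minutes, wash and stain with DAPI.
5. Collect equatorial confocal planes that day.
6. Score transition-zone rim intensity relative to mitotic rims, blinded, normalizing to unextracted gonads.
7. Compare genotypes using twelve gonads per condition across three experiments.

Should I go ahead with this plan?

The assay treats resistance to detergent as a measure of how firmly lamin is held at the nuclear rim. Loosened lamin should wash out before fixation, so impaired loosening would leave mutant transition-zone rims relatively bright.

Loss of soluble protein is therefore the intended signal, and extracting before crosslinking is the correct order. Lamin that leaves the rim but lingers in the nucleoplasm should be largely excluded by equatorial confocal imaging. GFP generally survives brief formaldehyde fixation, and reading it directly avoids any effect of phosphorylation or alanine substitution on antibody binding.

The mutations could change lamin abundance or its initial distribution, but normalizing to unextracted gonads accounts for this, while the identically tagged wild type covers the tag. Detergent access may vary between dissections, although neighbouring mitotic nuclei provide a reference within each gonad. The substitutions might also stabilize those reference rims. However, most nuclei in that zone are in interphase with an assembled lamina, and the question concerns the additional loosening at meiotic entry, which is what the ratio measures.

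Staging deserves thought because chk-2 nuclei lack the usual clustered, crescent-shaped chromatin, and the lamin mutant could alter its timing. The corresponding region can still be located from its position along the DAPI-stained gonad, so this does not undermine the comparison. Extraction could also be too mild or too harsh to distinguish anything, but that would show up as a failure to separate wild type from the chk-2 control, in which loosening should be reduced. It would be unlikely to pass as a mutant phenotype.

The risk of a misleading result appears low, and there is good reason to be fairly confident in the design. Go ahead as planned, reading greater relative retention in the mutant as evidence of impaired loosening at meiotic entry.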